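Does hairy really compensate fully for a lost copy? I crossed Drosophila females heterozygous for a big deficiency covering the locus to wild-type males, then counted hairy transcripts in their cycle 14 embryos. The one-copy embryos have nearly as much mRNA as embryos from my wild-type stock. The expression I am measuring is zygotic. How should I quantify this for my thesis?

Zygotic transcript counts also depend on the egg, and a mother lacking one copy of many genes can make eggs that raise them. Partial compensation can then look complete, however many embryos you count.

Run both cross directions together. Take your estimate from deficiency fathers crossed to the same wild-type mothers as your controls. Calculate R = one-copy mean / two-copy mean, with compensation equal to 2R − 1. Bootstrap embryos for both ratios and their difference, and report both if they disagree. Evidence for this effect is narrow, so your deficiency may behave differently.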